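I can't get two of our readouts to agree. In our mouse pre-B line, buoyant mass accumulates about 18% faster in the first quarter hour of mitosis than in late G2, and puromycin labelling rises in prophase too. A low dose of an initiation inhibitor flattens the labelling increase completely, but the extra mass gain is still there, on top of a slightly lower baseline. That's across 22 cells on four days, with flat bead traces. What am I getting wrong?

Probably nothing. Puromycin reports translation, whereas buoyant mass reports everything gained minus everything lost, so your result suggests that the extra gain doesn't need the extra translation. It is also small, probably around 0.3% of cell mass.

My first bet is swelling in early mitosis. Water alone adds almost no buoyant mass, but accompanying solutes, possibly ions, can. Next is a measurement effect, because rounding and stiffening can alter the resonator signal in ways rigid beads won't reveal. Third is reduced loss, since degradation and export can slow in mitosis.

Start with your existing traces. A step that reverses at mitotic exit suggests swelling or mechanics, while retained mass suggests real accumulation. If you record in the second mode, check whether the gain tracks node deviation and correct for it. Compare absolute increments too, as a lower baseline inflates percentages.

Then weigh cells with vehicle or 10 µM EIPA, a sodium/proton exchange inhibitor, from one to four hours before mitosis onwards. Confirm that it suppresses swelling but spares G2 growth and puromycin labelling, since it also changes pH, and time entry independently of swelling. Compare each cell's mitotic to G2 rate ratio. If the excess disappears, report it as swelling-associated. If labelling falls too, the test can't separate them.

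If the excess survives, give 100 µg/mL cycloheximide just at mitotic entry, since earlier addition can block entry. A surviving increment rules out residual translation, and a labelled protein chase tests degradation. Paired weighing in normal and heavy water media estimates dry mass, but that includes solutes too.

Do confirm that both assays used the same inhibitor exposure time.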